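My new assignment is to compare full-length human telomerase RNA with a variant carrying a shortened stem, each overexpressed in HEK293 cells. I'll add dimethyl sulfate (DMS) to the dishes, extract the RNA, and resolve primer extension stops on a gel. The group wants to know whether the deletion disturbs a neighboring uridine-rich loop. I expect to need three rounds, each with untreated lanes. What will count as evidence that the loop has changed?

The loop is full of uridines, and this RNA will be made in cells that can modify them. Reproducible U stops here often coincide with pseudouridines, likely because that base reacts more readily with DMS, although local environment could be responsible. So a changed U band won't by itself show refolding, and masking it would throw away a clue. Other labs' results are mixed, which means I must check both constructs myself.

I'll record the uridines that rise above untreated lanes in all three rounds and look them up among known modification sites. I'll also save RNA from dishes without DMS for mapping with the carbodiimide CMCT, followed by stripping at pH 10.4 and primer extension. Each construct needs a no-CMCT lane and a CMCT-treated unmodified transcript.

A stop in the treated cellular lane alone will mean probable pseudouridine. If nothing stops there, I'll consider local environment, and if a control stops too, I won't assign the site.

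For now, I'll judge the fold from A and C and carry the U bands as possible pseudouridines.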